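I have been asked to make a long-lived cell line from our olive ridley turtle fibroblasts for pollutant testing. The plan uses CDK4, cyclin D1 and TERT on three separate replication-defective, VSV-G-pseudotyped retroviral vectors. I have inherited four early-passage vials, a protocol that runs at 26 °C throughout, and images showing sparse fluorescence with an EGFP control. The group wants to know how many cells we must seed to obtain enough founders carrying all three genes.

If infections are independent, my founder fraction is p³, where p is the single-vector efficiency. A p of one tenth would give one founder per thousand cells, whereas one third would give one in 27. So I should improve p before calculating seeding numbers.

What stands out is that the protocol infects at the growth temperature. Mammalian retroviral vectors deliver poorly at 26 °C, and a night at 37 °C could bring p to roughly a third. That figure is weakly established, so I will measure my own. I will apply one EGFP batch at a fixed dose and duration to replicate wells at 26, 30 and 37 °C, each with untreated and polybrene-only controls.

Provided the warmed cells resume dividing, I will infect at 40% confluence under biosafety level 2, with 4–8 µg/mL polybrene, for 16 hours at 37 °C. Then I will replace the medium and restore 26 °C. The number of cells needed at infection is the desired founder count divided by p³, with p measured at the dose each vector will actually have.

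Before handing over the line, I will assay all three products and compare karyotype and morphology with the parental culture.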